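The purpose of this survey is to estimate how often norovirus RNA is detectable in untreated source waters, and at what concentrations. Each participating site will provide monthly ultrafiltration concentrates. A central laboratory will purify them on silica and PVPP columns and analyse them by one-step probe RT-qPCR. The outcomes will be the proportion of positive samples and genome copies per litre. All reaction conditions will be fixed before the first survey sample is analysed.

Our default mix will contain 25 ng/µL T4 gene 32 protein (gp32) and 400 ng/µL non-acetylated BSA. Relying on BSA alone could understate detection frequency. Its effect on norovirus Ct is about one cycle at most, compared with several for gp32 in at least one concentrate purified this way.

Because the effect does not reproduce equally in all laboratories, a pilot plate will test that default. A difficult extract and clean water will receive identical RNA spikes and run in triplicate in the BSA mix, with and without gp32. Unspiked extract and no-template reactions will accompany them. A benefit will mean restored detection, or a fall in the extract's Ct that exceeds replicate scatter.

Standards will always match the sample mix, since gp32 might improve amplification of clean RNA too. Each survey extract will carry a spiked control, and delays above about two cycles will trigger dilution or repurification followed by retesting.

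We will lock gp32 into the protocol if the pilot shows a benefit, and remove it before the survey if it shows none.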